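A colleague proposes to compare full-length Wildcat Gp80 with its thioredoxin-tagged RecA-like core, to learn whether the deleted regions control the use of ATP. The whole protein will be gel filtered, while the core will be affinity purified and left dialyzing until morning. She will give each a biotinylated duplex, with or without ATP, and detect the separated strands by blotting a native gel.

This plan could mistake a difference in preparation for a difference in mechanism. Her core can be active with no ATP supplied and still turn out to need it after longer dialysis. It may be retaining nucleotide from the cells. I would add a second dialysis in new buffer, taking a shift in A260/A280 from roughly 1 to roughly 0.6 as a loose indicator. She should then check for the protein by 12% SDS-PAGE and retest with 4 mM ATP and with none. The comparison should go ahead with the redialyzed core.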